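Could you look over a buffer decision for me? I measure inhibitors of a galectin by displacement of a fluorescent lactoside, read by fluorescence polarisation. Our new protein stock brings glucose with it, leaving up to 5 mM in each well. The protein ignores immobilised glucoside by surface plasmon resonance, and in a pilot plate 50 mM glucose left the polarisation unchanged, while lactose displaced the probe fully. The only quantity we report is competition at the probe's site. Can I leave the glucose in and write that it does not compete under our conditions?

Yes, you can, after routine validation of the buffer.

Results like yours become misleading when someone concludes that a free sugar binds nowhere on the protein. A separate pocket enclosing the anomeric hydroxyl would escape both the chip and the displacement assay, so that claim needs a direct measurement in solution. You report only competition at the probe's site, which is exactly what your pilot measured, at ten times your working glucose concentration. Calorimetry is unnecessary for that purpose.

I would proceed as follows.

1. Keep your usual protein and probe concentrations, temperature and incubation time, so that the validation applies to your real plates. The probe should be only partly bound, which keeps it sensitive to competition.
2. Run a glucose dilution series up to 50 mM in triplicate, counting whatever comes from the stock. Use a buffer-exchanged aliquot for the glucose-free wells, and put a lactose series alongside as the positive control.
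3. Include probe-only wells at each sugar concentration. These reveal changes in viscosity or fluorescence that could affect the reading.
4. Convert the readings to anisotropy, r, and calculate percentage displacement as 100 × (r without competitor − r of sample)/(r without competitor − r of free probe). Decide beforehand how much change you can tolerate, given your normal plate variation.
5. Fit the lactose IC50 with and without 5 mM glucose, and repeat on another day. If the values agree within your usual precision, keep the stock as it is.
6. Hold glucose constant across all wells in subsequent inhibitor runs, including the reference wells.

If the pilot result holds, write, "Glucose at up to 50 mM did not measurably displace the fluorescent lactoside." Give the protein and probe concentrations with that sentence, and carry on with your inhibitor measurements.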